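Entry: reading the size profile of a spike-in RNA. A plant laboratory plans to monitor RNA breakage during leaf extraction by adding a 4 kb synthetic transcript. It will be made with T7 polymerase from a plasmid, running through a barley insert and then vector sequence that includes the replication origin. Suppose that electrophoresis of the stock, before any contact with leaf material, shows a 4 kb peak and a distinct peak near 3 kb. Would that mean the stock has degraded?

**Locate the smaller RNA's endpoint on the plasmid map first.** Count 3 kb from the promoter in the direction of transcription and see whether you land in the replication origin. T7 transcription across an origin can yield a shorter RNA that ends inside it, even where no terminator is marked. On a pJET1.2 derivative, this is around half of the transcripts, and it happens on at least one other plasmid too. Whether your vector and conditions do the same needs the test below.

A distinct second peak therefore need not mean degradation. If it comes from the origin, remaking the stock with fresh RNase-free reagents will bring it back, and you could score it as breakage during extraction.

**Test the assignment.**

1. Digest three separate portions of plasmid completely. Cut one just before the origin and the others at two different sites after it.
2. Transcribe all three side by side under your normal conditions.
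3. Treat with DNase and run the RNA on a denaturing gel with size markers.
4. Suspect the origin if the two longer templates give an identical short band, its length places the end in the origin, and the early cut replaces it with a slightly shorter run-off. If that pattern is absent, look at other causes, including stops in the insert and RNA damage.

**Correct the template if the origin is responsible.**

1. If a shorter spike-in will serve, end the template before the near edge of the origin, using a restriction cut or reverse primer.
2. If you need 4 kb, first try adding enough insert to reach that length before the origin, or move to an origin-free template.
3. Examine the new RNA on a denaturing gel, as the replacement DNA may contain stops too.
4. If the design cannot change, gel-purify the 4 kb RNA.

Begin the leaf extractions with a stock that runs as one full-length species.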